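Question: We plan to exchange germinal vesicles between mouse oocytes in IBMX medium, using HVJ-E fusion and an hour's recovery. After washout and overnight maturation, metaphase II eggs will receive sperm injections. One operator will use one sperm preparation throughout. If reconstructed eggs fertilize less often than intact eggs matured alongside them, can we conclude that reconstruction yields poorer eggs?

Best answer: Sperm quality is the obvious worry, but your groups share a preparation.

You are also handling cells before testing them, which can change the property being tested. Serum starvation, for example, can hide cells' self-stimulation, probably by depleting their own growth factor. In spindle transfer, manipulation can activate eggs, letting meiosis resume during recovery without sperm. Labs differ on this, so people doing that procedure should test injecting first.

That problem requires a metaphase II arrest to break. Your oocytes are manipulated in prophase, held there by IBMX, and reach metaphase II many hours later. So yes, a reproducible deficit would mean that your reconstruction yields less competent eggs. Keep the recovery hour, mature them, and inject as planned.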